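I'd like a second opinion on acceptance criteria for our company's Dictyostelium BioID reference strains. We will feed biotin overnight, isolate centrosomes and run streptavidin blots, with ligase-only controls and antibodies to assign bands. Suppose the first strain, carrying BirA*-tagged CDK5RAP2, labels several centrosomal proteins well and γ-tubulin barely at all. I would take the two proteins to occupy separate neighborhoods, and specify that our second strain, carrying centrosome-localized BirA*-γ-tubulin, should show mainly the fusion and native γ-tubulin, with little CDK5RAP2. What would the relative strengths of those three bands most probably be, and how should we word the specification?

The specification depends on what the faint γ-tubulin band means. Several other centrosomal proteins label well, so an inactive ligase or insufficient biotin is unlikely, and antibodies can establish that γ-tubulin survived isolation. Distance is one remaining explanation, but BioID also needs accessible lysines on the target. γ-Tubulin is packed against its complex partners, neighboring γ-tubulins and microtubule ends, so it could be close by and still accept little biotin.

I favor that reading because CDK5RAP2 family proteins recruit γ-tubulin complexes. Separate neighborhoods would be surprising, although the tagged end of such a long protein could point away from the binding site.

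Now reverse the experiment. With the ligase on γ-tubulin, its own poor accessibility no longer prevents it from labelling neighbors, and CDK5RAP2 is a large coiled-coil protein likely to offer many exposed lysines. Native γ-tubulin, meanwhile, would remain the same poor target even beside the fusion. The fusion should label itself, but some or most of that can occur on the BirA* portion, so it does not predict a strong native band. Your proposed criterion could thus reject a correctly working strain.

I would expect strong CDK5RAP2, a visible fusion band that CDK5RAP2 may match or exceed, and faint or undetectable native γ-tubulin. I am fairly confident that CDK5RAP2 will exceed native γ-tubulin, and less sure where the fusion will rank.

For wording, I suggest: "The fusion localizes to centrosomes and is detected by antibody at the expected size. Isolated centrosomes show reproducible biotinylation above the ligase-only control. Prominent CDK5RAP2 labelling is anticipated and acceptable, and native γ-tubulin labelling is not required." Set numerical band ratios only after measuring independent preparations of the second strain.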